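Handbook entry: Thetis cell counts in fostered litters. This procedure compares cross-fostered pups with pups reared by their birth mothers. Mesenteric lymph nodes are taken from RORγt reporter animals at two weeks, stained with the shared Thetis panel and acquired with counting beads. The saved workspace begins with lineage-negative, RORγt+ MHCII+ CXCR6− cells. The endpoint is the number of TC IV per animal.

1. Confirm the subset being counted. A reporter gate loses roughly half of TC I in these nodes because that subset expresses very little RORγt. This endpoint is TC IV, which expresses more, so the saved workspace is suitable.
2. Apply the RORγt+ MHCII+ CXCR6− gate as usual, using a reporter-free pup to establish background.
3. Identify TC IV with the same subset boundaries in both groups, so that counts are comparable.
4. Multiply events by beads added over beads acquired, then divide by the fraction stained, to correct for sampling.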